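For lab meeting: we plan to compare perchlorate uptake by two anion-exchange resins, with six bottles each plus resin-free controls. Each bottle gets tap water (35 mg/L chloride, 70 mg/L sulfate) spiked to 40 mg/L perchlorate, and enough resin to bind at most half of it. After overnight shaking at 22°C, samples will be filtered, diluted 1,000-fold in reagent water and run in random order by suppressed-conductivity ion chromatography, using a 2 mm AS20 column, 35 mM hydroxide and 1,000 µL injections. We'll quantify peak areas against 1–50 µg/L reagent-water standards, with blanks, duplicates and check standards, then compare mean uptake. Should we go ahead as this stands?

Let's start with what reaches the detector. We spike to 40 mg/L and the resin removes at most half, so the bottles finish between 20 and 40 mg/L. After dilution that is 20 to 40 µg/L, comfortably inside our standards and far above the detection limit for a 1,000 µL injection.

We might worry about calibrating in reagent water when our samples began as tap water, since a large injection of salty water can broaden the perchlorate peak or put it on a sulfate tail. But we dilute the salts too, to 35 µg/L chloride and 70 µg/L sulfate. Together they contribute about 2.5 nanoequivalents per injection, against a column capacity of tens of microequivalents. That is roughly ten thousand times too little to overload it, and both elute well before perchlorate. If the resins are in chloride form, exchanging half the perchlorate releases only about 7 mg/L more chloride, and even displacement by all the sulfate adds only about 50 mg/L before dilution. The injection volume is large for a 2 mm column, but perchlorate in nearly pure water focuses at the inlet, and our standards get the same treatment.

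Next, we measure uptake by difference, so dilution error matters. An error of 1 to 2% is about 0.4 to 0.8 mg/L per bottle, against removal of up to 20 mg/L. Six bottles per resin should resolve differences of around 1 mg/L or a little more, and our replicates will show the actual scatter. Losses to bottles or filters appear in the resin-free controls, while random order and check standards cover drift.

In the bottles, sulfate and chloride will compete for sites, but both resins face the same water, so that is part of the performance we are comparing. Slower exchange in one resin likewise counts toward its overnight uptake.

None of these poses an appreciable risk to the comparison, so we should go ahead as planned.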